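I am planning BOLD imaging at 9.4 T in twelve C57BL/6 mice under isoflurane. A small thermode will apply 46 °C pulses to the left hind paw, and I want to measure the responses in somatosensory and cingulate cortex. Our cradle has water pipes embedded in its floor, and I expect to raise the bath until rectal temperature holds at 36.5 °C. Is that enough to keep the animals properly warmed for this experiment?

Adjusting the bath by rectal temperature is standard, but it leaves the hottest place unmeasured. Over the pipes, contact with the belly can reach about 45 °C or beyond, even with the back near 35 °C and the core on target. Your mice could spend the whole scan on a surface nearly as hot as your thermode. Fur and blood flow may keep the skin cooler, and any effect on the paw response is unproven, but this exposure is worth removing.

Begin with a few pilot animals in the present cradle.

1. Calibrate thin fiber-optic sensors in the 9.4 T magnet itself. A bench calibration is insufficient because readings in the field can be several degrees too low.
2. Bring rectal temperature to a steady 36.5 °C and note the water temperature. If it is no more than about 38 °C, the floor is acceptable.
3. With hotter water, place sensors between belly and floor at several points exactly over the pipes.
4. If all remain within 2 °C of rectal temperature, meaning no higher than 38.5 °C here, use the cradle.
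5. If the highest lies between that and about 40 °C, warm the surroundings, turn the bath down and try again.
6. If any reaches about 40 °C, stop using the cradle for this experiment.

The alternative, and my first choice for thermal pain imaging, is a chamber in which the mouse lies on a suspended grid. Have it built with separate water circuits for floor and shell, each with its own bath. Adjust them for 36.0 °C air, and hold the rectal, back and belly sensors at 36.3 ± 0.5 °C. The hot spot disappears and trunk skin stays close to its awake temperature. Expect a slightly cool scalp, even if you heat the head coil.

Scan your twelve mice in that chamber unless the pilot clears the cradle.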